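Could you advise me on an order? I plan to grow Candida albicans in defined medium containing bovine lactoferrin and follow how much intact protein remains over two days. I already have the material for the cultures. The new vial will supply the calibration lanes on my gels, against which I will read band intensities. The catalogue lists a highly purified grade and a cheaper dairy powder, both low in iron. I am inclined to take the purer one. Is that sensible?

Yes. Purity would be a poor guide if this vial had to inhibit the yeast. A very pure lactoferrin can be about eightfold weaker than dairy powder even after the same iron removal, so that purchase would call for comparing inhibitory concentrations from two sources. Your vial only goes into calibration lanes, where you need a known amount of intact protein and antifungal activity plays no part. Measure the stock concentration, run a dilution series on each gel, and read your samples within its linear range. Order the purified grade.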